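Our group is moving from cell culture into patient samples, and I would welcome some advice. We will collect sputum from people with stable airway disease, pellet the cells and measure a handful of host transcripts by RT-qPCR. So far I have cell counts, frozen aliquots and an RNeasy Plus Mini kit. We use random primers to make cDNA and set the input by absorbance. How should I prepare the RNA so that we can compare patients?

A sputum pellet contains bacteria as well as human cells, and DNA removal acts only on DNA that has been released. Tough bacteria probably withstand ordinary lysis, so your usual homogenisation can leave their DNA in the final RNA. It raises absorbance and may compete for reagents during random priming. Digesting it afterwards can take many rounds of DNase, which harms the RNA.

Start with roughly one million cells in 350–600 µL of Buffer RLT Plus. Add a mixture of 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes. Centrifuge for 1 minute at 12,000 × g, apply the supernatant to the gDNA eliminator column, and finish the kit protocol without DNase. You need both the beads and that column, since one frees the DNA and the other captures it.

Experience is limited and comes from stable COPD. Extract a few samples both with and without beads, then test the RNA directly with universal bacterial primers. Look for no band after bead treatment, and verify that your polymerase alone gives none.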